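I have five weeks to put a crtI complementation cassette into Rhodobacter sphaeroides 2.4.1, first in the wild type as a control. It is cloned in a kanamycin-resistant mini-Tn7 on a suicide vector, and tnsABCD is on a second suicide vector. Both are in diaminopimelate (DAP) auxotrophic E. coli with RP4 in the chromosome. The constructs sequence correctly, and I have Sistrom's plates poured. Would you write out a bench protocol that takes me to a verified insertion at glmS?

Those two donors alone may leave you with no colonies in this host. Add a conjugal helper to your first mating, and begin building a transposase-expressing recipient today.

1. Obtain pEVS104 in a DAP auxotroph. It looks redundant beside chromosomal RP4, but it improves recovery for reasons that remain unknown.
2. Meanwhile, introduce a spectinomycin-resistant pBBR1 plasmid constitutively expressing tnsABCD into 2.4.1. This costs a round of construction but raises yield substantially, probably because transient transposase expression is limiting.
3. For the first mating, wash all four cultures and set them to OD600 3. Mix 1 mL Rhodobacter, 200 µL transposase donor, 400 µL transposon donor and 400 µL helper.
4. Pellet at 4,000 × g, spot on agar with DAP and no antibiotic, and incubate at 30°C. Set up several matings, trying four hours and overnight, since these conditions are only starting points for Rhodobacter.
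5. Resuspend each spot in 1 mL. Spread dilutions and the concentrated remainder on Sistrom's with kanamycin and no DAP. Plate dilutions without antibiotic or DAP to count recipients.
6. Divide resistant CFU by total recipient CFU. Multiply that frequency by the recipients you intend to plate to predict future yields.
7. If you have too few clones, grow the strain from step 2 in 25 µg/mL spectinomycin, wash it, and mate in the transposon, keeping the helper.
8. Grow those integrants without selection for 24 hours, isolate colonies, and patch twenty for spectinomycin sensitivity. Expect roughly a third to be cured.
9. Confirm the glmS junction by PCR and measure crtI expression. Avoid the E. coli lac promoter, which is reportedly inactive here.
10. Compare growth with the parent in your assay medium, because integrants may grow slightly worse in minimal medium.

Support for both changes is limited, so include a mating without helper to see the difference yourself.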